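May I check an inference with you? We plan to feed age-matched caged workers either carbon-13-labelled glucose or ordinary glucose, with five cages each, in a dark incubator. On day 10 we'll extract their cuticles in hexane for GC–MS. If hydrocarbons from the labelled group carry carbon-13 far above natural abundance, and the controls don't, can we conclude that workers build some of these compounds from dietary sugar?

You're comparing animals matched only for age, which can mislead when they mature at different rates and maturity can itself produce the signal. Your cages may well contain both nurse-like and forager-like bees by day 10. Their hydrocarbon blends, weights and brain expression differ, so an uneven split can masquerade as a treatment effect on any of those.

Your claim, though, rests on the label being inside the molecules. Becoming forager-like might change which hydrocarbons a bee makes, or how quickly, but it cannot supply a large excess of carbon-13. That has to come from the feed, whatever the mix of states. So yes, the conclusion would follow. Sample at random, with no sorting by state, and compare each compound's isotope pattern with the controls as planned.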